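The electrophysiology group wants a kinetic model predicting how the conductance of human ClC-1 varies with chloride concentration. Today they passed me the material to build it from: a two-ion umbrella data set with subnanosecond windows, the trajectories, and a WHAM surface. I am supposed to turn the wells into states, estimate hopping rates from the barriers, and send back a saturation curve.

Everything downstream depends on having the right states. If the surface has lost a doubly occupied well, my model will have the wrong mechanism. That could happen because backbone amides bind the ions, and a side chain pointing elsewhere can control its amide, as F357 does in CLC-ec1. Rare flips leave short windows unequilibrated without spoiling positional overlap. That precedent rests on one protein and one force field, so I need to look for myself.

First, I'll plot every lining residue's side-chain torsions across the windows, including backbone-only contributors, and flag rare or occupancy-dependent switching. Many flips per window would make restraints unnecessary.

Second, and most important, I'll redo the surface for each rotamer of a flagged torsion. Each ion gets its own axial bias, at 0.5 Å spacing and 20 kcal/mol/Å². Every window in a set gets the same dihedral restraint, only as stiff as needed to prevent escape, and each set goes through WHAM alone.

Third, I'll obtain torsional profiles with zero, one and two ions held in place, treating each single site separately. I'll try windows every 10° at 20 kcal/mol/rad², stiffening them where barriers go unsampled. If runs begun in different rotamers disagree, they haven't converged.

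Fourth, the surfaces have unrelated zeros, so equilibrium occupancies require joining them:

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}.

Here z denotes the ion positions, Wₛ is rotamer s's surface with the restraint's within-basin bias removed, and pₛ is its population at reference positions z₀, taken from a torsional profile there. Alternatively, I could bias the torsion as a third coordinate. Both routes are standard, though I have no validation of either here.

Fifth, I'll verify that any occupancy a rotamer stabilizes favors that rotamer in return.

Only then will I assign rates. If rotation is slower than hopping, the rotamers must remain separate kinetic states.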